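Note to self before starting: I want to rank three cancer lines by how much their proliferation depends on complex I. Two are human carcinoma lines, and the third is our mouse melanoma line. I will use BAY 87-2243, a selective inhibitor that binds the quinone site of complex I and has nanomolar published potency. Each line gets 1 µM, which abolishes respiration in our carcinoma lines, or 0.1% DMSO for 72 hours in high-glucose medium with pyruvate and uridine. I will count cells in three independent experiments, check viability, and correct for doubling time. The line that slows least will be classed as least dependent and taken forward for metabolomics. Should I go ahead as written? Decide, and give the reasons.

The line that slows least wins this comparison, so I need to ask what else could make a line barely slow. Faster growth exaggerates differences in final counts, but I correct for doubling time. Death could be confused with arrest, but I check viability. The solvent is matched. None of those worries survives.

The medium matters more. Pyruvate lets cells regenerate NAD+ without complex I, so it will probably shrink the effects, and lines may exploit it unequally. Still, all three get the same medium, and dependence with pyruvate available is a legitimate thing to rank, provided I call it that. Uridine mainly covers a block further down the chain and should matter little here.

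What about the inhibition itself? I know that 1 µM abolishes respiration in the carcinoma lines, but I have no such measurement for the melanoma. That line differs in tissue and also in species, so the drug meets a different version of its target. The quinone site is built partly from mitochondrially encoded subunits, which diverge between mouse and human, and a few substitutions can greatly weaken a synthetic inhibitor's binding. Efflux could differ too. Does nanomolar potency leave enough margin? It might, but only if that potency carries over to these cells, which is the very thing I am assuming. I do not know that the mouse line is resistant. If it is, though, it would keep respiring, grow well, stay viable and do so in all three experiments. I would then send it for metabolomics as least dependent when it was merely least inhibited.

Oxygen consumption separates those explanations in about a day. I will titrate BAY 87-2243 on the melanoma beside one carcinoma line, in the assay medium, then add rotenone to see whether any complex I respiration remains. If 1 µM leaves none, the plan stands. If rotenone lowers respiration further, I will switch all three lines to an inhibitor and dose shown to block each fully.

So I will not start as written. I am confident the ranking needs that measurement first.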